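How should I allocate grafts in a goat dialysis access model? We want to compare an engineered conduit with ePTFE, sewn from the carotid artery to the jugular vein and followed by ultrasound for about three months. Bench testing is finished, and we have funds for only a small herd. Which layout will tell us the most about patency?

Most people would put one material on each side of every neck and analyze the pairs. But either material can narrow the vein near its anastomosis, and the jugulars drain the head. If both narrow, brain edema can cost you the goat within about four weeks.

Implant one graft per goat, preserve the opposite jugular, and randomize material and side. The grafted vein can still stenose, and a small herd will show only feasibility.

If pairing is unavoidable, agree on neurological humane endpoints and follow a few goats beyond four weeks first. To finish with n, enroll n/(1 − p), provisionally taking the loss fraction p as one third.

Scan the grafts and both veins weekly. Narrowing on both sides needs prompt veterinary review, however good the flow. Head swelling or neurological signs are emergencies. Count every implant when reporting patency, since dropping goats lost to stenosis inflates it.

The evidence is thin and differs between labs, so check these precautions against your own scans, and examine the brain after any early death.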